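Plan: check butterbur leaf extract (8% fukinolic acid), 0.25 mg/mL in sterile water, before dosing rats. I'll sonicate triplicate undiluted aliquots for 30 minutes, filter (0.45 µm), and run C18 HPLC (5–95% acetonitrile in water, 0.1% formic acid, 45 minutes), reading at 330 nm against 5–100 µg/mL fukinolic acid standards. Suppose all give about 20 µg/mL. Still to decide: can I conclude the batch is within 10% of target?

The expected concentration is 8% of 250 µg/mL, or 20 µg/mL, which lies comfortably inside the calibration range without dilution. The acceptance window is therefore 18 to 22 µg/mL.

If the batch were actually off target despite good standards and agreeing triplicates, the fault would have to be shared by all three aliquots. One candidate is a background peak beneath fukinolic acid. To make a batch that was 10% low appear exactly right, it would need to contribute the equivalent of 2 µg/mL of a strongly absorbing caffeoyl compound. Water, acetonitrile and dilute formic acid absorb essentially nothing at 330 nm, and trace gradient impurities are very unlikely to give that much signal at just that retention time. Any mobile-phase peak would also appear in the standards as an intercept. A water injection would document its absence, but there is little reason to expect one.

A related phenolic from the leaf is a more credible source of overlap, since pure standards would not reveal it. However, a 45-minute gradient offers reasonable separation, and such a compound would scale with the amount of extract. If the 8% value came from a comparable assay, it would largely cancel.

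Sample preparation is the other shared step. Sonication could dissolve material that was unevenly suspended in the batch, but a polar extract at only 0.25 mg/mL should dissolve readily. Warming or filter adsorption would lower the reading, so either could conceal a failure only if the batch were overstrength by a coincidentally matching amount.

Yes, readings of about 20 µg/mL, with all three inside 18 to 22 µg/mL, support concluding that the batch is within 10% of target. They correspond to about 0.25 mg/mL of extract, as measured by its fukinolic acid marker at the time of sampling.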